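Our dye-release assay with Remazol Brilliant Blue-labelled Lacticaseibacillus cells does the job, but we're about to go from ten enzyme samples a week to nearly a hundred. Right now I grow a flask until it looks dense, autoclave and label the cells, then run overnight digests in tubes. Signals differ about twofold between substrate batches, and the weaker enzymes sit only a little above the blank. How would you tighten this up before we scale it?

I would make one large, standardised substrate batch, because harvesting by eye is the likeliest source of your twofold variation. Grow several litres from a fixed inoculum and harvest at a set exponential OD600, around 0.8 to 1.0. Wash off the medium before autoclaving, and fix the labelling conditions, for example 20 mM dye in 0.25 M NaOH overnight at 37°C.

To lower the blank, neutralise and wash until the supernatant is colourless, then incubate overnight in assay buffer at assay temperature and wash again. This removes dye that would otherwise leach during digestion. Pool everything, adjust to a fixed density and freeze single-use aliquots.

Move to sealed 96-well plates with 200 µL shaken reactions in duplicate or triplicate, keeping the substrate mixed while dispensing. Spin at about 3,000 g for 15 minutes, transfer 100 µL to a fresh plate and read at 595 nm. Use filter plates if stray cells make readings noisy.

Put matched buffer blanks and a mutanolysin dilution series on every plate, and report activity against that curve. Overlap old and new batches before switching.

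Before scaling, compare 2, 6 and 18 hours with a strong and a weak enzyme, since strong ones may plateau overnight. Count signals as positive above the blank plus three standard deviations, and retest borderline samples with more enzyme or labelled SDS-washed walls.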